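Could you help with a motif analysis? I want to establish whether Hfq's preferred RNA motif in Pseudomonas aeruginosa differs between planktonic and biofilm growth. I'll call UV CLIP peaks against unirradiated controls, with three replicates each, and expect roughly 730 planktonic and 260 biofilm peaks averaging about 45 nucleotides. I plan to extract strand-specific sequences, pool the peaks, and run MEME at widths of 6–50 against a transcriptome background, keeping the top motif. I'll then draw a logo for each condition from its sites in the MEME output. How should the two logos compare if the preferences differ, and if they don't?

MEME fits a motif as a single position weight matrix, and the sites it lists are those that best match that matrix. If you split those sites by condition afterwards, you get two subsets that were both selected for resembling the same pattern.

Your logos should therefore look much alike whether or not the preferences differ. If the preference is shared, both will show it, with the biofilm logo somewhat noisier. If biofilm Hfq favours a different motif, the top pooled motif will probably still be the planktonic one, or one common to both. Biofilm peaks that happen to match will supply a similar logo, while those carrying the other motif will be omitted or contribute weak matches. Small variations within the shared motif could show through, but a distinct motif would be discarded.

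Does the imbalance matter enough to worry about? Planktonic peaks make up about 74% of your input, so they can easily determine the winner. A motif present in half the biofilm peaks would occur in only about 13% of the pool. Equalizing the numbers would not solve the problem, however, because you would still be selecting both sets of sites with one model.

Run MEME separately for each condition, searching only the given strand with the same settings, and keep several motifs. Hfq has different binding surfaces for A-rich and U-rich RNA, so more than one is plausible. Repeatedly subsample the planktonic peaks to 260 to see how much the motifs vary from sample size alone. Then scan both complete sets with every candidate and compare the fraction of peaks containing each, using backgrounds drawn from transcripts expressed in that condition.

A shared preference should give matching independently discovered motifs with similar enrichment. A different preference should give a motif or enrichment difference that exceeds the subsampling variation and persists among transcripts expressed in both conditions.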